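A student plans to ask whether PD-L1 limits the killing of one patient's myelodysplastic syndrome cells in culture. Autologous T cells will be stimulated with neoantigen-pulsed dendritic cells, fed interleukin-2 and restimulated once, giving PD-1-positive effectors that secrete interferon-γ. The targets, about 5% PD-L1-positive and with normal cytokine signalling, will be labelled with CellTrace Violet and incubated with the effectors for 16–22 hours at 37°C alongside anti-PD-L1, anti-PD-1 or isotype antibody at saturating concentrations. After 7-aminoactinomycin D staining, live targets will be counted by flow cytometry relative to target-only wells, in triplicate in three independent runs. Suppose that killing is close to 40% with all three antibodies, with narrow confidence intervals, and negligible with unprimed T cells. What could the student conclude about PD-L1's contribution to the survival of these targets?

Equal killing with blocking and isotype antibodies suggests that PD-L1 gives these targets little protection. That could mislead if the cells, only 5% positive at the outset, died before they could induce it. However, interferon-γ typically raises surface PD-L1 within roughly 6–12 hours, the effectors secrete it, and the targets can respond. About 60% remain alive after 16–22 hours, so there is time for induction and ample room for blockade to increase killing. The straightforward reading therefore holds. Killing depends on T-cell priming, and PD-1/PD-L1 signalling makes no appreciable contribution to the survival of this patient's cells in this overnight assay, with any effect limited to the narrow confidence intervals.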